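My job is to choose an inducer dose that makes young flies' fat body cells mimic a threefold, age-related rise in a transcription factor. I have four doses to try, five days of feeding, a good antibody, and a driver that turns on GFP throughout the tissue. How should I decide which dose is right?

Grinding up tissue would give me one figure for cells that needn't behave alike, and a net figure mutes whatever only some contributors do. I remember that a receptor can look silent while pushing the same messenger up through one pathway and down through another.

Here, idle cells would be enough to mislead me. Despite uniform GFP, a factor can accumulate in only about a quarter of fat body cells. My "threefold" would then be ninefold in those, and no cell would have the intended level.

At each dose, I'll stain for the factor beside uninduced controls, count all cells by a nuclear dye, and blot siblings. If the cells rise together, the blot ratio B will serve. Otherwise, I'll measure the responding fraction f and estimate 1 + (B − 1)/f, assuming comparable cells and unchanged nonresponders. I'll pick the dose that brings responders nearest threefold, and study those cells.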